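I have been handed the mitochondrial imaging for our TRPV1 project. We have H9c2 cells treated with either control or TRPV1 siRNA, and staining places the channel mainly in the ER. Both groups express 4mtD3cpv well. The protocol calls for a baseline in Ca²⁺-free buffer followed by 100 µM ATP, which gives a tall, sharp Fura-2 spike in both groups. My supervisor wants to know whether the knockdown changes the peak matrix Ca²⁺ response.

I will keep 4mtD3cpv and compare the peak ratio changes, because this sensor suits the size of the signal.

I would choose differently if I were opening ER TRPV1 directly with resiniferatoxin. That produces a slow leak, much of which SERCA takes back, and the matrix rise can be too slight for 4mtD3cpv. Such a job calls for mito-R-GECO1. Here, though, the stimulus is ATP, which opens IP₃ receptors and releases a large burst in both groups. A Kd near 0.6 µM is appropriate, and the ratio helps protect me against differences in expression and focus.

For each cell, I will subtract background from both channels, divide acceptor emission by donor emission, and average the baseline to get R₀. My response measure is (peak R − R₀)/R₀. I will also compare R₀ between groups, in case the knockdown shifts resting Ca²⁺. I will alternate control and knockdown coverslips under identical settings, include buffer additions, and summarize by independent transfection. The existing protocol can go ahead.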